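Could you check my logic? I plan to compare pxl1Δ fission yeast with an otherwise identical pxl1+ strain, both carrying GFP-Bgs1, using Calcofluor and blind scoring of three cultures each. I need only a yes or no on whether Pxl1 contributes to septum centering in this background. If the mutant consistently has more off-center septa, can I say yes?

You are judging a mutation in cells where a working protein carries a label, and labels can alter activity enough to hide a difference. In Toxoplasma, a tagged kinase can impair gliding so much, probably through bulk, that removing the kinase seems to do nothing.

Your strains have a related problem. GFP-Bgs1 partly suppresses the ring sliding and septation defects of pxl1Δ, narrowing the gap from the control. That misleads anyone who needs the size of the gap, or who finds none. But you are asking only whether a contribution exists, and suppression cannot create the excess that you describe.

So yes, and run the experiment as planned, with no additional strains. Write that Pxl1 contributes to septum centering in GFP-Bgs1 cells, bearing in mind that the accompanying numbers probably underestimate its role.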